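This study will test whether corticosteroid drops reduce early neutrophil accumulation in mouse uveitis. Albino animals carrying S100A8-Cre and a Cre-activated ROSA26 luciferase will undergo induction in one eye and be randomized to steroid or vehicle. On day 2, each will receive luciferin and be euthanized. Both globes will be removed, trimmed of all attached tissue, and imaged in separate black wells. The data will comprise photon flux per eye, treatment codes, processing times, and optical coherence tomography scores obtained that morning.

The primary analysis will compare background-subtracted flux from induced eyes between treatment arms, using the existing reporter line.

Driver choice would need reconsidering if the eyes were imaged in living mice. There, S100A8-Cre can give a false negative despite abundant neutrophils, possibly because nearby skin emits light. Limited evidence favors LysM-Cre for that purpose, with the difference between eyes divided by head fur flux to handle shifting background. In this study, the skin and periocular tissue are gone before acquisition. They cannot mask the globe, so neither a broader driver nor a fur reference is needed.

1. Acquisition records will be checked for a common luciferin batch, dose per body weight, and interval from injection through euthanasia to imaging. Processing order will alternate between arms because light output changes after excision.
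2. Ruptured globes and samples outside the prespecified timing window will be excluded before treatment codes are revealed. Only unsaturated exposures will be analyzed.
3. A masked analyst will place a region of fixed size over each globe and subtract the flux from an equal region over a blank well.
4. Each mouse will contribute one induced-eye value. Arms will be compared by Welch's t test on log flux, with the ratio of geometric means and its 95% confidence interval reported. If any values fall at or below the blank, a rank-sum test on untransformed values will be used instead.
5. Fellow globes will be summarized by arm as uninflamed references.
6. Agreement between flux and tomography scores will be assessed by rank correlation as a secondary analysis.

Lower flux in the steroid arm will be interpreted as reduced neutrophil-associated reporter signal. It will not be converted to cell numbers, because output also depends on substrate delivery and cell condition. Any claim about absolute counts will require flow cytometry.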